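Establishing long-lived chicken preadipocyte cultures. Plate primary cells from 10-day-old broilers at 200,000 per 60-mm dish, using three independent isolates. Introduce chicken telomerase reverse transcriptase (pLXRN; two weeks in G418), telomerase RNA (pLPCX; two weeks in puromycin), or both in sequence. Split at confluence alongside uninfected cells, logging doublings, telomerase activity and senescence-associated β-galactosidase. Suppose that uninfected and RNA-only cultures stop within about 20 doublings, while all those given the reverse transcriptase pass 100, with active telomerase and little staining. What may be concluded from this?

Telomerase extends telomeres using a catalytic protein and an RNA template, so supplying whichever is limiting can postpone senescence. Could integration or drug selection do this alone? The RNA-only cultures underwent both, albeit with a different vector and drug, and still stopped. G418 merely selects resistant cells, and rare insertional events would not plausibly rescue every reverse transcriptase culture from three isolates while rescuing no RNA-only culture.

The reverse transcriptase is therefore sufficient to restore telomerase activity and extend lifespan at least fivefold under these conditions, meeting a common working definition of immortalization. Added telomerase RNA is neither sufficient nor required, which implies that the cells already make enough of their own.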